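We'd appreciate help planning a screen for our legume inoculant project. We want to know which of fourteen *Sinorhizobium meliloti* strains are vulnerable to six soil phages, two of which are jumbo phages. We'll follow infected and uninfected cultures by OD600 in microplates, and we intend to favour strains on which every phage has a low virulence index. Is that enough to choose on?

First check whether the index ends too soon. It counts nothing after the uninfected culture becomes stationary, and some *Pseudomonas aeruginosa* jumbo phages lyse only after that stage. Whether this extends to rhizobia is unsettled, but if it does, you could mistake a vulnerable strain for a resistant one.

Infect growing cultures in triplicate at roughly one phage per ten cells. Record for 24 hours, or longer if needed to get well beyond your controls' plateau. Calculate infected area divided by control area up to the plateau, and again for the entire run. Use 0.8 as a provisional threshold, with lower values meaning sensitive. Report the time at which the cumulative ratio first passes below it as a separate measure of speed.

Alongside this, spot phage dilutions on each strain and look for isolated plaques. Try 0.3% top agar for the jumbos, whose plaques can be invisible at 0.5%. Late suppression doesn't reveal its own cause, so a strain without plaques remains an unconfirmed host.

Where the two calls match, either window will do. If some pairs are reproducibly sensitive only over the entire run, select your strains using that longer window.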